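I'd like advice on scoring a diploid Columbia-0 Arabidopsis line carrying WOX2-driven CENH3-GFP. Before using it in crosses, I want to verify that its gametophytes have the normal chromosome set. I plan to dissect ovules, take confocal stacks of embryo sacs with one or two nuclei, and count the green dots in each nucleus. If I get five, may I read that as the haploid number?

Yes, you may. Nuclei in one- and two-nucleate embryo sacs consistently show five centromeric dots with this reporter.

Green dots become misleading in young male cells. Male meiocytes, tetrad spores and newly released microspores typically carry a single fluorescent dot of their own, which lasts until the mid-uninucleate stage. Experience with that dot is not uniform across labs, so anyone counting in anthers should first compare nontransgenic and reporter plants at the same settings, trying late uninucleate spores as the counting stage. Your material comes from ovules, where that dot is not seen. You have also chosen sacs young enough to avoid the autofluorescence from surrounding tissue that hampers counting later.

Carry out the work as you proposed:

1. Dissect young ovules from several plants and mount them gently, so that the nuclei stay intact.
2. Identify the embryo sac by its position in the ovule, and confirm that it has one or two nuclei. Leave out older sacs.
3. Set the exposure so that the dots are distinct and unsaturated. As in any fluorescence experiment, look at a nontransgenic sample at those settings to see the general background on your microscope.
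4. Take a z-stack extending above and below each nucleus.
5. Count by stepping through the optical sections, since a projection can merge dots at different depths. Count a dot that spans adjacent sections only once.
6. Record each nucleus separately, taking care to exclude the surrounding maternal cells. A two-nucleate sac should give five dots in each of its nuclei.
7. Tabulate the counts by plant, and reimage any nucleus whose stack is blurred or incomplete.

You have no extra dot to subtract and no reason to move to a later stage. Read five dots per nucleus as the haploid set, and go ahead with crosses using the plants that show it.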